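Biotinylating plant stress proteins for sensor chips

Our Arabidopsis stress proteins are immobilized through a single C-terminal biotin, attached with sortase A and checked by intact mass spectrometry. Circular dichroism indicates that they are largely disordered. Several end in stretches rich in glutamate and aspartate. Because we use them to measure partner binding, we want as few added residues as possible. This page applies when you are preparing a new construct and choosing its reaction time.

1. **Read the five or so residues that will precede the recognition motif.** Disorder makes direct fusion look safe, but an acidic cluster here can leave ligation unfinished after hours. It may hinder the motif's leucine from entering the enzyme's hydrophobic pocket.

2. **If that stretch is strongly acidic, put one glycine between it and the motif.** This is the most important decision, because one residue can bring the reaction close to completion within hours while changing the protein very little. For a protein that breaks down rapidly, choose ten residues of glycine and serine, which can cut the wait to under an hour when partner is plentiful.

3. **Retain the usual glycine after the motif.** It helps the enzyme cleave, and the spacer does not replace it.

4. **Pilot at room temperature, withdrawing aliquots every 30 minutes for four hours.** Start with 50 µM protein and 10 µM heptamutant sortase at pH 6.8 in 50 mM NaCl. A short incubation on ice will probably leave much of a single-glycine construct unreacted.

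5. **Use the biotin peptide at its planned working concentration.** The rough times above assume something like 10 mM triglycine, a 200-fold excess. Less partner may mean slower or less complete labeling.

6. **Integrate the deconvoluted mass peaks.** Conversion is the biotinylated area divided by the total of the biotinylated, unreacted and hydrolyzed areas. Assign adducts, including acetonitrile at +41 Da, to their parent species so that none is undercounted. End the reaction when product stops rising, since further incubation favors hydrolysis.

7. **Compare the conjugate with native protein by spectroscopy or a solution binding assay.** A small insertion may barely affect a disordered chain, but an unchanged spectrum does not prove unchanged binding.

This advice rests on few proteins and conditions, and nobody knows how many acidic residues are enough to matter. For a borderline tail, pilot versions with and without the glycine.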